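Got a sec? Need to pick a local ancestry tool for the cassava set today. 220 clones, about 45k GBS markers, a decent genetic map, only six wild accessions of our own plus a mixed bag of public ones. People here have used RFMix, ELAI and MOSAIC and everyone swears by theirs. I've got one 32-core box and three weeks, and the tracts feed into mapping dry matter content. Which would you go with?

I'd use ELAI, because it takes unphased genotypes and tolerates GBS missingness.

- Screen the wild accessions by PCA or ADMIXTURE, dropping hybrids and mislabels, and use clones without introgression as the cultivated reference.
- Start with -C 2 -c 10 -s 30, compare -mg 5, 10 and 20 on one chromosome, then average five to ten seeds. With chromosomes in parallel, expect days at most.
- Map on ancestry dosages, adjusting for kinship and global ancestry.

If your wild source is M. glaziovii, the known chromosome 1 introgression makes a good positive control.

Switch to MOSAIC if screening leaves few convincing references and you can phase reasonably, since it learns how imperfect panels relate to the sources. RFMix is better suited to larger, clean, well-phased panels.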